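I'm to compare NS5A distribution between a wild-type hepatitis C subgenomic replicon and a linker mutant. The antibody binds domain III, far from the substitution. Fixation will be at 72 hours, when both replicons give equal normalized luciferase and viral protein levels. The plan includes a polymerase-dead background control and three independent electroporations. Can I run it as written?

Loss of antibody binding is the obvious worry, but the epitope is untouched.

More interesting is that I'm attributing an appearance to a mutation in a self-amplifying system. Anything that weakens such a system can change its appearance indirectly. With an impaired NS5A mutant, I would need unrelated, equally impaired replicons to separate misplacement from low replication.

That explanation requires a shortfall, though, and at fixation there is none in either replication or protein. Wild type already is my matched control. I'm also imaging replicating cells, so nothing depends on a plasmid reproducing their pattern.

Labs report mixed localization results, and the planned repeats will check whether mine holds. I'll go ahead unchanged, measuring each punctum's shortest distance to the nuclear outline and summarizing per cell.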